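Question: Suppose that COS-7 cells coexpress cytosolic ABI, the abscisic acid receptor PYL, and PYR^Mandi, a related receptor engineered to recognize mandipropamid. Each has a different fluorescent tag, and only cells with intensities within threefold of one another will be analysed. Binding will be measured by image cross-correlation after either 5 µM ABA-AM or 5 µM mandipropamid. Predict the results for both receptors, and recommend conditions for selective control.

Model answer: Grossly unequal expression could distort the comparison, but the intensity criterion limits that. The important point is that one protein's selectivity comes from modifying an existing function. Modification frequently spares a fraction, which becomes visible when the input is large or detection sensitive. An edit near a gene's beginning, for instance, can leave faintly detectable protein, probably because translation starts downstream.

PYR^Mandi likewise probably retains some affinity for its ancestor's ligand. Its signal under ABA-AM will therefore exceed a true blank, and calling that background would overstate the system's selectivity.

The specific pattern is asymmetric. ABA-AM at 5 µM gives strong PYL–ABI binding and weak but detectable PYR^Mandi–ABI binding, which competition from PYL does not abolish. Mandipropamid gives strong PYR^Mandi–ABI binding and none detectable with PYL. For selective control, reduce ABA-AM to about 200 nM, where cross-talk is below 10%. Verify both pairs there, using unlinked fluorophores as the zero and tandem fusions as the maximum, measured that day.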